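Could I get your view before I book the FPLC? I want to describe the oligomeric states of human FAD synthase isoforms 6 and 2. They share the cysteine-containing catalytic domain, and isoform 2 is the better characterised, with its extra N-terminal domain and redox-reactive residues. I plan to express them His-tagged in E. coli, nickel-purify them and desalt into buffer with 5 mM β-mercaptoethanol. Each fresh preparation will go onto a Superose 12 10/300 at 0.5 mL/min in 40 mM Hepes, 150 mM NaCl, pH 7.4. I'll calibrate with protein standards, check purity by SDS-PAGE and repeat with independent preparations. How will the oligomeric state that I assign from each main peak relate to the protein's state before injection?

Let's follow the protein through the column. It starts in 5 mM β-mercaptoethanol and enters buffer with no reductant, leaving the small thiol behind within minutes. Could its cysteines then form disulfide-linked oligomers? At 0.5 mL/min, elution at roughly 11 to 14 mL gives us about 22 to 28 minutes. To change the main peak, much of the protein would have to cross-link early in that window. Air oxidation between dilute, freshly reduced proteins at pH 7.4 is usually much slower. Reactive cysteines and traces of nickel might give us a shoulder, but wholesale conversion is unlikely. Fractions left standing afterwards have much longer to oxidise, so we should alkylate them promptly if we want a non-reducing gel.

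Next we have dilution, roughly five- to tenfold for a small injection. A stable oligomer survives that, and a monomer stays a monomer. The assignment changes only if the subunits exchange quickly and their dissociation constant lies near our working concentrations. Nothing given points to that, and a second injection at a lower concentration would reveal it as a later peak.

Finally, our standards convert hydrodynamic size into mass by assuming a globular shape. Isoform 2's extra domain could make it run somewhat large. For a monomer to mimic a dimer, we need a radius about 26% greater than expected, which takes appreciable elongation or flexibility. An intermediate apparent mass is the more likely sign of this, and would be a reason to use light scattering before rounding to a subunit number.

So we should expect each main peak to reflect the predominant state in the fresh, reduced preparation before injection, and you can book the FPLC as planned. Report the assignments with their apparent masses and loading concentrations, as the states of the His-tagged proteins under these conditions.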